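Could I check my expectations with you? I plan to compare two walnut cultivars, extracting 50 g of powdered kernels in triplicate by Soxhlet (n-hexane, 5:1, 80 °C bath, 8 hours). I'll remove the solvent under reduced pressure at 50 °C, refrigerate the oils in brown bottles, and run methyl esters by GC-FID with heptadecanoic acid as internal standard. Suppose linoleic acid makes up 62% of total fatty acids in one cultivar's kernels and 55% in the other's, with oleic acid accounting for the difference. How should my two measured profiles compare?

Soxhlet extraction repeatedly washes the powder with freshly distilled hexane, and eight hours should recover nearly all the oil. Oleic and linoleic acids sit in the same readily soluble triglycerides, so neither is favored. Linoleic acid does oxidize faster, which makes me wonder about those hours of heat. But hexane boils near 69 °C, its vapor displaces much of the air in the flask, and the walnut's tocopherols are extracted along with the oil.

How much oxidation would it take? Dropping from 62% to 61% means destroying about 4% of the linoleic acid. Even a peroxide value of 10 meq/kg represents only about 5 mmol of hydroperoxide per kilogram, against roughly 2,000 mmol of linoleate. That is far too little to matter, and both cultivars get the same treatment anyway.

So your profiles should mirror the kernels, with about 62% linoleic acid in one and 55% in the other, oleic acid about seven points higher in the second, and the remaining acids alike. Triplicates should agree within roughly a point, leaving the cultivars clearly separated.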